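Dear colleague,

A process can look healthy merely because another is covering for it.

In Arabidopsis, bleaching around leaf veins is used to show that a silencing RNA moves between cells. Mutants with impaired movement still bleach, probably because the RNA also gets around through sap and less affected channels.

Likewise, non-replicating HIV particles opened with a little pore-forming peptide make DNA without the molecule that normally stabilises their core, possibly because residual membrane holds it together. Neither readout identifies what produced it. Now consider your plan.

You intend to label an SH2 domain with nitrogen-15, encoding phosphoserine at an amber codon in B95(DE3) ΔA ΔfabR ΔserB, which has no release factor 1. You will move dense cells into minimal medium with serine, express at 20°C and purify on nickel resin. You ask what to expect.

Your full-length protein, like the bleaching or the DNA, has a second possible source. Near-cognate tRNAs cover for faltering phosphoserine insertion by supplying ordinary amino acids. Expect a pleasing yield, then, and spectra that could wrongly suggest that phosphorylation does little.

Under dense labelling, up to 90% of this host's product can lack phosphate. Instead, inoculate complete labelled medium directly at 1:100, induce at OD600 0.6–0.8 and express at 37°C, going towards 25°C only for solubility. That can give 80–90% phosphorylation, but the evidence covers one site, so pilot yours unlabelled and measure the shifted fraction on a Phos-tag gel.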